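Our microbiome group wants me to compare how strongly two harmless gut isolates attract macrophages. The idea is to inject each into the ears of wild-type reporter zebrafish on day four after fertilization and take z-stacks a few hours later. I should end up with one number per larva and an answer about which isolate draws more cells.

I'm tempted to trace the otic vesicle and count what it contains. But with *Mycobacterium marinum* at this age, macrophages gather around the vesicle in the first five hours and escape such a count. That pattern isn't established for other microbes, so I need to see what these isolates do. An apparently weak attractant might simply have its responders sitting outside.

I'll film the ear and the tissue around it from one to five hours, for each isolate and for mock injections. If the extra cells are inside, the outline will serve.

If many are outside, I'll try scoring a surrounding band too and adding it to the interior. As that total is unvalidated, I'll cover the zone where injected bacteria raise counts above mocks, fix it before comparing isolates, and check that their order holds at other widths. Injecting on day three is another option, though I'd have to recheck it with these bacteria.

I'll make the films first and choose the boundary from them.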